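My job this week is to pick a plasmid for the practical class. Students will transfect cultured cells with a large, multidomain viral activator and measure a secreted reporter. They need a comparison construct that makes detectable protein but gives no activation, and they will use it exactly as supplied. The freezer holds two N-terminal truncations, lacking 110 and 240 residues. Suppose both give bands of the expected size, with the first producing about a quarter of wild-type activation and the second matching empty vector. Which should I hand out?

A hasty choice would treat both plasmids as dead simply because both are truncated, and the class could end up with a negative control that gives a signal. I need to go by each construct's own reading.

Does an inactive truncation call for more cloning? It would if I wanted to claim that the N-terminal region is required. Nested cuts can share one defect, and in one large herpesvirus protein in cultured cells, a longer deletion partly works where shorter ones fail. For that claim I would remove the whole region and test what remained.

But the students will use this exact plasmid, and all I need to know is whether its product works in their assay. Its own result answers that. Whatever a longer deletion might do, it would not change the behavior of the construct in their tubes. The ordinary checks are enough.

1. I will sequence both stocks to confirm that the labels and junctions are right.
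2. I will transfect them beside wild type and empty vector, using the class's cells, DNA amount and incubation time.
3. I will collect the medium, measure the reporter and calculate 100 × (construct − empty vector) ÷ (wild type − empty vector).
4. I will blot the cells from those wells with the class antibody, because the students must be able to see the protein.
5. I will repeat the run on another day with the DNA batch that will be handed out.
6. I will describe the chosen construct on the handout as expressed but inactive in this assay.

A quarter of wild-type activation rules out the 110-residue deletion for this purpose. If the readings hold, I will hand out the 240-residue deletion and make no new constructs.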